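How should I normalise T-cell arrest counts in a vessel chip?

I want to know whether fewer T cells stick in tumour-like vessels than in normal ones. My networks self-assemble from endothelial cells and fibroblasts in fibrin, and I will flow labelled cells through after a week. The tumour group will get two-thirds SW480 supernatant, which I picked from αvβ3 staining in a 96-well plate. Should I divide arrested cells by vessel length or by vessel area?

Use the wall area of perfused vessels, and record how many cells enter. First, though, change the feed, because no denominator rescues a network that cells cannot get into. A plate rewards high doses with brighter staining while revealing nothing about flow. In chips, supernatant at 50% or more produces such misshapen vessels that poor delivery could masquerade as poor adhesion.

I would begin near 33%. Give full endothelial medium on the first day, leave out added VEGF and FGF thereafter in both groups, and introduce one volume of supernatant per two of fresh medium at 48 hours. Keep the other supplements at their usual final levels.

That timing is the one known to suit this dose. However, some groups get open, unconditioned networks with the factors left in, so use spare chips to cross both schedules with supernatant and no supernatant.

Support for 33% is only qualitative and comes from one line. Try something weaker as well, and keep whichever gives tortuous vessels that consistently carry 70 kDa dextran at a week. Then start counting T cells.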